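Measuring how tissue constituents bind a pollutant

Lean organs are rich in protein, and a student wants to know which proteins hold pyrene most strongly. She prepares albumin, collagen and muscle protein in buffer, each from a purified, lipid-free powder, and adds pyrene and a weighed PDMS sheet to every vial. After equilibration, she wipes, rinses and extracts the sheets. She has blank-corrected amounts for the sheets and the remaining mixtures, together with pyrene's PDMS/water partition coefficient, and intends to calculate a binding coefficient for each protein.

Sheet extracts need special treatment when the polymer has touched whole tissue homogenate. There, lipid moves into the sheet and takes pollutant with it. One organ may contribute double the lipid of another, even if it is leaner, and so the weight gained by each individual sheet is used to adjust its result.

These vials were made from lipid-free proteins and buffer. They contain no fat for the sheets to absorb, and the proteins are too large to diffuse into the silicone. Ordinary wiping and rinsing deal with material clinging to the surface. The standard calculation therefore applies.

First, divide the pyrene recovered from each sheet by the sheet's mass. Divide that concentration by the PDMS/water coefficient to obtain the freely dissolved concentration. Next, multiply the free concentration by the buffer volume and subtract the product from the amount in the remaining mixture, which leaves the bound amount. Finally, divide the bound amount per unit mass of protein by the free concentration. The resulting protein/water coefficients can be compared directly, with replicate vials supplying the uncertainty.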